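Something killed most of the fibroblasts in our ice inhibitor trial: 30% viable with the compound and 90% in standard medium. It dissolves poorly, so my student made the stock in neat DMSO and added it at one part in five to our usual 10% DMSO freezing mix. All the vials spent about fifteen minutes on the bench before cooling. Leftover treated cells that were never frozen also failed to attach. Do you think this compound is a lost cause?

No, the likeliest killer is the DMSO. One part neat stock plus four parts 10% mix gives 28% DMSO, and fifteen minutes in that at room temperature could easily explain both the low viability and the unfrozen cells failing to attach.

Make the stock your only DMSO source by adding one part to nine parts DMSO-free medium. That halves the compound dose, so check for crystals before trying a stronger stock. Add the mix cold and start cooling within five minutes.

The compound could still be toxic, so first expose unfrozen cells for fifteen minutes to 10% DMSO, 28% DMSO, and 10% with compound, then check attachment the next morning. If only 28% fails, repeat the freeze. If the compound also harms them, try threefold dilutions before moving to a more soluble analogue.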